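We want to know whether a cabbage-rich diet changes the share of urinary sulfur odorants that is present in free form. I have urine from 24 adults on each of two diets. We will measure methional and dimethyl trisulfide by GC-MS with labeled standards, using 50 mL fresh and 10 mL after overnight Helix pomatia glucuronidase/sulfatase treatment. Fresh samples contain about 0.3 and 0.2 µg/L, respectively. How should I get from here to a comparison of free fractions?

Your denominator is the treated concentration, so secure that first. Neither compound has an obvious conjugation site, yet treatment can raise methional about 11-fold and dimethyl trisulfide about 16-fold. Standards matched to fresh concentrations would put typical denominators beyond calibration.

1. Make two standard mixtures. Fresh aliquots need concentration × volume, or 15 ng of labeled methional and 10 ng of labeled trisulfide.
2. For treated aliquots, also multiply by the expected rise: 0.3 × 10 × 11 = 33 ng and 0.2 × 10 × 16 = 32 ng. Add these after incubation.
3. Calibrate analyte-to-standard ratios from 1:5 to 5:1.
4. Pilot several urines from each diet, because these factors rest on little evidence and diet may shift them. Adjust toward 1:1, and rerun anything out of range with a new spike.
5. Divide untreated by treated concentration, both per liter of original urine, and compare the logarithms between diets within each person.

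Describe the result as free relative to post-treatment concentration, since the additional material could be either released or newly formed.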